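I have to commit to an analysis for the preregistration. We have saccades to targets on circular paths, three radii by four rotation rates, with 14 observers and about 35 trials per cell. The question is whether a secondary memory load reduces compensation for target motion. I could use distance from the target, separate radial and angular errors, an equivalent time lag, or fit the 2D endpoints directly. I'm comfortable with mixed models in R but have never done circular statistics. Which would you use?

I would preregister signed angular error as the primary outcome, and express its slope against rotation rate as an equivalent time lag. Poorer compensation predicts that load makes saccades trail further behind as the target speeds up, which this tests directly. You don't need circular statistics provided errors cluster well away from ±180°, so check that in pilot data at your fastest rate.

Take the first saccade's endpoint angle minus the target angle at landing, wrap it to ±180°, and sign it so that positive means behind the target. Using landing time matters because load may lengthen latency, which would look like lost compensation if you measured from the cue.

With lmerTest, fit error ~ load * rate * radius + (1 + load * rate | observer). Code load as ±0.5, radius as a sum-coded factor and rate as a number in rev/s. Your one confirmatory test is load by rate, and that coefficient multiplied by 1000/360 is the extra lag in milliseconds. Specify a convergence fallback, such as dropping the random correlations first, while keeping the load by rate random slope. Scatter will probably grow with rate, so add a robustness check that calculates the slope difference for each observer and runs a t test on those 14 values.

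Keep radial error as a secondary outcome, expressed as gain (amplitude divided by radius). Even without load, saccades land further inside the orbit as the target speeds up, so undershoot alone doesn't show lost compensation. Gain seems to follow path speed (2π × radius × rate), so pilot your largest, fastest cell, and consider slower rates if it falls below about 0.85, typically around 20°/s. Distance from the target mixes this undershoot with lag and scatter, so load could increase it without changing compensation. Trialwise lags become very noisy at slow rates, and a 2D fit is mainly worthwhile for comparing mechanisms, such as extrapolation along the tangent versus the arc. If pilot errors do wrap around, use a von Mises model in brms.

Before submitting, simulate power for the smallest lag you care about, since 14 observers will probably limit you more than trial count. Also fix your latency exclusions and memory accuracy criterion, and avoid excluding saccades by distance from the target or the orbit, which could remove the effect itself and would selectively discard fast trials.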